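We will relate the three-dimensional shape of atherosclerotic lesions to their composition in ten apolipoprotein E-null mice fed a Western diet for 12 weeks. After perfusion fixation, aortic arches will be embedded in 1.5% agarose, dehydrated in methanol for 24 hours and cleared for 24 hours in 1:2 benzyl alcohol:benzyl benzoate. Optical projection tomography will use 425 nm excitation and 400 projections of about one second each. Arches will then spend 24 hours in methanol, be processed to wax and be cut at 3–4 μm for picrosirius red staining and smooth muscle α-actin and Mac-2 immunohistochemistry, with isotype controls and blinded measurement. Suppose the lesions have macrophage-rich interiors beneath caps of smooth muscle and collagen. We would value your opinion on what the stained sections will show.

The three targets are collagen, smooth muscle α-actin and Mac-2, and the question is whether each stays in place and remains recognisable. Perfusion fixation, assuming the usual formaldehyde, crosslinks them before any solvent arrives. Collagen is already insoluble, actin is held in filaments, and Mac-2, although originally soluble, becomes anchored to neighbouring proteins. Agarose merely supports the vessel.

Methanol and the clearing mixture then remove water and lipid. Solvent damage would have to extract or mask most of a target to erase the pattern, yet these steps closely resemble the alcohol and xylene treatment that all three stains routinely tolerate. The return to methanol washes out the clearing agent so that wax can infiltrate. Illumination totals roughly seven minutes of violet-blue light, which may bleach some autofluorescence but is very unlikely to destroy collagen or enough epitopes to matter. The stains are applied afterwards and cannot themselves be bleached by the scan.

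What does get left behind in the solvents is lesion lipid. Foam cells will look vacuolated, cholesterol crystals will leave clefts, and lipid pools will appear as pale spaces, as in any paraffin section. Dehydration also shrinks the tissue, plausibly by roughly 10–20% in length. Much of that occurs before tomography, so the scans and sections should correspond reasonably well, although both will underestimate living dimensions.

The sections should therefore show the expected architecture: picrosirius red-positive collagen and α-actin-positive cells in the caps, over Mac-2-positive, foamy interiors. The media should also stain for actin, providing an internal positive control, and isotype controls should be essentially blank with routine blocking. Staining should be comparable to that of conventionally processed arches and suitable for relating composition to shape, using the branch points for alignment. Lipid content itself cannot be measured directly in these sections.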